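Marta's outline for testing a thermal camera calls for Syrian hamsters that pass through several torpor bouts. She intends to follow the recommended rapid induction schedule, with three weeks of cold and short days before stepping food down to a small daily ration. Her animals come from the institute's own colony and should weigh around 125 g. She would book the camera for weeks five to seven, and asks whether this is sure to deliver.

This is the right schedule to try, but it needs a pilot before the booking is fixed. It brings almost all hamsters into hibernation about a month after cooling starts, compared with about three months for cold and short days alone. That timing holds for one outbred stock and may differ in Marta's colony.

She should copy it whole: three weeks at 5 °C with 8 hours of light, then 10 g, 5 g and thereafter 3 g of food daily under unchanged conditions, in animals weighing 115–135 g when rationing begins. A randomized, weight-matched group eating the same food freely will show whether shortage, the likely trigger, is responsible.

Her larger concern is that entry does not guarantee repeated bouts. On a variant with only one week of prior cold, about half of normal animals stop cycling, possibly through brief acclimation or underfeeding. She should keep the three weeks as a precaution and still set warming and refeeding rules, since failed arousal can kill. She should log core temperature every 90 minutes for three to four weeks of restriction, and book the camera if the animals enter early and keep rewarming.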